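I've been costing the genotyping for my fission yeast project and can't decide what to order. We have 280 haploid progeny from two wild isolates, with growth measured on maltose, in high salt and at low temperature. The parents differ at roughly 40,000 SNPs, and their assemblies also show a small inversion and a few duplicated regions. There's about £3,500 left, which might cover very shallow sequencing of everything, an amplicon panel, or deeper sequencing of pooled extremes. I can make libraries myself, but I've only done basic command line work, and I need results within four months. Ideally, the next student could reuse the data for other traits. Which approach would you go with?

I would sequence all 280 at low coverage, aiming for about 1 to 2x each. Haploid progeny inherit long parental blocks, so with 40,000 known SNPs you can infer nearly every genotype from sparse reads. One dataset then serves all three traits and anything the next student measures.

The genome is only about 12.5 Mb, so 2x across everything is 7 Gb. Order 15 to 20 Gb of paired 150 base reads to allow for uneven pooling, and include both parents at about 30x. Libraries will be the main expense. With reduced volume tagmentation, I would budget roughly £5 to £8 per strain including extraction, plus around £500 for shared sequencing. That comes to about £1,900 to £2,750, but get quotes and check that you have enough dual indexes.

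Try 16 to 24 libraries first, and aim to submit the rest by week six. While waiting, practise aligning with BWA, counting alleles at known parental SNPs with bcftools, and calling parental origin in 10 to 20 kb windows. R/qtl can analyse those calls as a backcross, with 1,000 permutations per trait. Mask the duplicated regions for SNP calling, but check their read depth separately in each strain, relative to single copy sequence. Any that are tandem arrays may change size while their flanking markers stay the same, hiding an effect from the scan. If copy number doesn't follow the markers, confirm by qPCR and test it directly against growth, within each genotype at any major QTL. Expect little recombination within the inversion, and don't automatically discard regions with skewed segregation, because meiotic drivers are common in wild isolate crosses.

An amplicon panel is better if your libraries prove too expensive or a provider can deliver finished calls cheaply, though design takes time and resolution is lower. Pooled extremes would suit a quick search for large effects on one trait, but leave no individual genotypes to reuse.

Freeze the strains in the same plate layout as the DNA, with a differently placed blank on each plate to expose mix-ups.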